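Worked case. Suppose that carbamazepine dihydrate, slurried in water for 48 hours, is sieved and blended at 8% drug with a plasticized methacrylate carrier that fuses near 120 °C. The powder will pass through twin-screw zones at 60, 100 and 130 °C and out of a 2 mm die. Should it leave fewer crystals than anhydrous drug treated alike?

One component here transforms early in the heating, and the other softens late. An unstable form that arises with nothing to dissolve it tends to revert to a stable one, erasing its advantage.

The dihydrate probably becomes disordered as it dries at 40–80 °C, but it recrystallizes around 85–90 °C, before this carrier fuses. Little difference between the products is therefore likely, which would make the hydrate seem useless.

A fair test delivers the hydrate into polymer that has already been melted and cooled. Fuse carrier and plasticizer upstream, set the downstream zones near 60 °C, and feed the drug separately just before a 90° kneading block. Because the evidence comes from plasticized Soluplus, first check that this carrier can reach roughly 1,000–10,000 Pa·s at that temperature. Then run both drug forms and compare them by polarized light microscopy.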